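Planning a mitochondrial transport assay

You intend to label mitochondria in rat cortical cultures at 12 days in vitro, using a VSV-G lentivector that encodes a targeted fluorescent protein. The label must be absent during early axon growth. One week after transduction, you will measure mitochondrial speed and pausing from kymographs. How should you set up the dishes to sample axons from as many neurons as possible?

Many established neurons remain untransduced when given vector alone, so their axons never appear in your recordings. The likely obstacle is the hyaluronan-rich matrix that forms around them as they mature. Transducing at plating conflicts with your design, and raising the vector dose uses more stock. Hyaluronidase increases the fraction transduced at the same vector dose.

1. Prepare bovine testicular hyaluronidase, Type I-S, fresh on the day. Keep to this preparation, since it is the one known to work.

2. Give sister dishes your usual amount of vector together with 0, 10 or 30 U/mL enzyme. On their own, these concentrations produce no detectable increase in death. Do not exceed them, because 100 U/mL kills cells in younger cultures and 300 U/mL kills most cells.

3. Leave the enzyme in the medium for at least two days. A briefer exposure might suffice, but this schedule works.

4. Score cell death on the third day after treatment.

5. On the seventh day, count surviving neurons and the fraction carrying the label, using a neuronal marker to exclude glia. At this culture age and a multiplicity of infection of 30, expect 30 U/mL to add roughly 20 percentage points.

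6. On the same day, compare mitochondrial speed, pausing and axon appearance in live dishes from each condition. Nobody can yet promise that the enzyme leaves morphology and physiology intact, and a surviving neuron could still transport mitochondria differently.

Run the assay with the lowest concentration that provides usefully more labelled neurons. If the enzyme brings no gain, reduces neuron numbers or changes transport, leave it out.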